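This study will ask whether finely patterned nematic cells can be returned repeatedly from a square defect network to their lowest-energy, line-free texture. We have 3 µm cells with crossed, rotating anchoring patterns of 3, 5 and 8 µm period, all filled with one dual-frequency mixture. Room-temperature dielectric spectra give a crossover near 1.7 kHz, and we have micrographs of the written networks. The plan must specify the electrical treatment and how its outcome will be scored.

Every reset will sweep downward through the crossover before any low-frequency hold. Strong director fluctuations in that region destabilize the lines. Simply driving the director upright, even at higher voltage, can leave the network's structure intact enough to return in part after switch-off.

1. We will confirm the crossover at the stage temperature by finding where the field's aligning effect reverses. Because it rises on warming, the sweep limits will enclose the expected drift.
2. We will note any defects in the anchoring patterns. Lines that they require cannot be erased and will be recorded separately.
3. We will apply 8 Vrms at 5 kHz and descend to 1 kHz at unchanged amplitude, initially over tens of seconds, watching for fluctuations and breakup.
4. Where lines persist, we will slow the descent or increase the voltage. We will keep both voltage and frequency as low as practical, since dielectric heating scales roughly as fV² and moves the crossover.
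5. We will remain at 1 kHz until alignment is mostly vertical and the lines are gone, then remove the field.
6. We will score only fully relaxed cells, imaging them both with and without polarizers, because crossed polarizers can conceal lines in fine patterns. Any area of periodic grid will count as failure. A few boundaries between shifted domains will not.
7. We will rewrite the square network with low-frequency drive followed immediately by drive well above crossover, at roughly 14 to 20 Vrms, and repeat the cycle. High frequency applied directly to the cleared texture would create a different, diagonal network.

This procedure rests on qualitative microscopy, with no established failure rate or optimal sweep speed. We will therefore report the settings and the fraction of successful cycles for each pattern period.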